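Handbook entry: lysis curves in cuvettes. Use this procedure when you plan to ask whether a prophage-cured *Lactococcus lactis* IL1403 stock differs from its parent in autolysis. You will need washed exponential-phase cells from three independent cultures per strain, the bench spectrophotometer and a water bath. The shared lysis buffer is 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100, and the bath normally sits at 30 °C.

The shared buffer contains Triton, which masks the faster lysis of prophage-free IL1403.

1. Prepare detergent-free buffer too, and suspend each culture in both at OD600 0.7, so that only detergent differs.
2. Incubate both sets at 30 and 37 °C, because without Triton both strains lyse weakly at 30 °C.
3. Mix and read every 15 minutes, so that settling doesn't mimic lysis.
4. Calculate 100 × (1 − ODt/OD0) after blanking, to allow for starting density.
5. Compare strains against culture variation, giving priority to plain buffer at 37 °C, where they separate.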